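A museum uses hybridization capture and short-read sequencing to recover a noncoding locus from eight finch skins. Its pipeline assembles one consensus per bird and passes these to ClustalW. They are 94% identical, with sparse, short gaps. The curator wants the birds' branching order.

Sequencing supplies bases, but the aligner guesses their homology. Because gaps cost points, ClustalW sometimes stacks unrelated bases. A per-column indel likelihood trusts each stack and so infers false events. Even at 94% identity, this can consume its whole gain in topology. Hence, code gaps as missing for the curator's question, expecting only a slight benefit. For relative branch lengths, indel modeling can remain preferable. Support is narrow, so verify by comparing both treatments on matching simulated sequences, stripped of gaps and realigned through the museum's pipeline.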